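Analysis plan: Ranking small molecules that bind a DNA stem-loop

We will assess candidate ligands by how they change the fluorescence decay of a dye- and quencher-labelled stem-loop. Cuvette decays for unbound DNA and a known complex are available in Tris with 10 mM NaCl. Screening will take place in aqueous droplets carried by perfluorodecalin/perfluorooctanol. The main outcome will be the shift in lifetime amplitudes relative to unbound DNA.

We will first raise NaCl to 150 mM in all aqueous streams and remeasure both references. Keeping 10 mM risks a droplet-induced change in decay that could be scored as binding, and a cuvette salt series would not reveal it.

Because this concentration is established for only one hairpin system, scoring will begin only once droplet and cuvette lifetimes and amplitudes agree for both references. Otherwise, we will titrate salt upward in both formats, checking that the known ligand still binds. Persistent disagreement will prompt revalidation with a better-passivating surfactant.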